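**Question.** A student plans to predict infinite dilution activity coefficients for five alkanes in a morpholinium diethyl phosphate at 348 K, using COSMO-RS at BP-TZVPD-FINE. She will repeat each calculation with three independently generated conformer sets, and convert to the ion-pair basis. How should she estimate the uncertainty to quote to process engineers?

**Model answer.** All her repeats share one method, so their scatter omits its systematic error. That error needn't be small at an advanced level, because improving a model's inputs leaves its other approximations in place.

Here FINE can overestimate alkanes about tenfold, probably owing to the interaction model. She could quote narrow error bars far above the true values.

She must first choose the level by solute family. For hydrocarbons the cheapest, BP-SVP-AM1, tends to be closest though low, and BP-TZVP is lower. FINE is best for alcohols, ketones and ethers. As this varies between laboratories, she should check all three against measured alkanes in a diethyl phosphate, calculating ln(predicted/measured). She should pick the smallest root mean square, quote that as the uncertainty and the mean as the bias, and be prepared for about a factor of two.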